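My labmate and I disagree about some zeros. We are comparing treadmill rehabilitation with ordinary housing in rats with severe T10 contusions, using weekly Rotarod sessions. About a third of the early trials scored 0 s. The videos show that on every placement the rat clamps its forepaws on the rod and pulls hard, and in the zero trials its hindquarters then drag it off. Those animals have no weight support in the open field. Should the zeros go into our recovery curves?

Keep every zero in the analysis. These values describe your most impaired animals, and removing them would make recovery look better than it is, particularly in whichever group is doing worse.

Zeros become a problem when a rat makes no effort, for example by never grasping or by simply letting go. Scoring that as inability adds noise and can dilute a group difference. Your videos show forepaw grasp and hard pulling on every placement, so that problem is absent. The rats tried and could not support themselves, which agrees with their open-field performance. A score of 0 s is the correct measurement.

Average all trials for each rat in each session, and plot the individual values along with the group curves. Compare the groups over time using a method that accounts for repeated measurements of the same animal. Because many early values sit at zero, check the model's residuals. If they look poor, bootstrap whole rats within each group to obtain confidence intervals. Mention in the paper that the rod cannot distinguish degrees of impairment among animals that score zero.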